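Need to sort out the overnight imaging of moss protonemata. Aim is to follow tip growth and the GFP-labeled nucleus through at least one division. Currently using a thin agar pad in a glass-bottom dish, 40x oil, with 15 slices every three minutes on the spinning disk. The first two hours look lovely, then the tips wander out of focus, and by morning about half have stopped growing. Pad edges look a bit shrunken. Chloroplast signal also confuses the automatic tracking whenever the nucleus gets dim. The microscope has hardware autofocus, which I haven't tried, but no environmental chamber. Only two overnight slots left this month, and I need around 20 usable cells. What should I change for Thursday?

Fix drying first, since it probably explains both the drift and the stalling.

- Grow protonemata against the glass under thin medium, ideally for five to seven days. For Thursday, cover existing cultures with a thicker agar slab, add wet tissue around the rim and seal.
- Use autofocus after 30 minutes of settling.
- Reduce exposure to seven slices, 2 µm apart, every five minutes.
- Provide dim red or white light between frames.
- Use a 525/50 emission filter, and correct tracks manually through mitosis, when nuclear GFP disperses.
- Mark about 40 tips close together so the oil follows.

Try a sealed dish on the bench overnight beforehand. If only imaged tips stall on Thursday, halve the laser power for your last slot.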